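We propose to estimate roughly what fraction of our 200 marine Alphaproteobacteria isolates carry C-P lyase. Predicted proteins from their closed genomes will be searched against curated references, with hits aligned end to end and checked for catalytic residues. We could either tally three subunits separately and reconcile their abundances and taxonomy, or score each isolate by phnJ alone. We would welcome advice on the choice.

**Review.** Genes lost in assembly gaps are the customary objection, but these genomes are closed. More interesting is the use of a single trait as proof of identity, which fails if something else displays it. Pinkness, for example, stops being proof of an infected root nodule when hormone-treated chickpeas make pink, uninfected ones. In short-read ocean surveys, phnJ can similarly outstrip an obligate partner about tenfold and show the opposite trend, so subunits must be cross-checked.

The probable cause there is that a fragment of 30 to 40 residues can match without coming from the real enzyme. Here each candidate is inspected whole, catalytic residues included, and at genome level phnI, phnJ and phnM occur together in about nine carriers in ten or more.

That is ample for a rough fraction. Take the second option: count isolates with a verified full-length phnJ, divide by 200, and report the result as genetic potential.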